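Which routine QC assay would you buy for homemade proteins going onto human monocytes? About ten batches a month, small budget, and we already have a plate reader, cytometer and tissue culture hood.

I'd buy an endpoint chromogenic LAL endotoxin kit sensitive to 0.01 EU/mL, since monocytes respond to traces of LPS. Most need only 37°C incubation and absorbance at 405 nm.

Test two dilutions in duplicate with spiked controls, accepting 50 to 200% recovery. Aim below 0.01 EU/mL in the final culture. Use pyrogen-free plastics and run batches together to save on standards.

Two alternatives are worth considering:

- Recombinant factor C is better if your reader measures fluorescence and pricing is comparable, because it avoids false positives from glucans shed by cellulose filters.
- Reporter cells can be cheaper over time, but need maintaining. Choose THP-1 NF-κB reporters with added TLR4, MD2 and CD14, as TLR4-only or low-CD14 lines can miss non-LPS contaminants.

If a batch passes yet unexpectedly activates monocytes, compare TNF release against a mock purification, since LAL misses contaminants such as lipoproteins. Even protein from "endotoxin-free" ClearColi can carry stimulants that polymyxin B resin reduces, so keep that cleanup step.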